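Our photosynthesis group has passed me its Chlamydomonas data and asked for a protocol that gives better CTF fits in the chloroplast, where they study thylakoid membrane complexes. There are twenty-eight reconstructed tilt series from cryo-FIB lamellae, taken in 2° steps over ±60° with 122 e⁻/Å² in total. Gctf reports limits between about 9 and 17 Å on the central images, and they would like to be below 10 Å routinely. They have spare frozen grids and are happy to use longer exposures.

Longer exposures would be easy, and the scores would rise enough to make us feel successful. But the request concerns fitted resolution, which on untilted lamella images hardly responds to dose between about 1 and 9 e⁻/Å². Their fits already vary widely at a single dose, and my leading suspect is thickness. A deeper slab contains a wider spread of defocus, which could erase the fine rings however long we expose.

First I will identify the view in each series where the beam is perpendicular to the lamella, allowing for the pretilt. Its score goes in one column and its resolution limit in another. Next I will measure the distance between the milled surfaces in each tomogram, since the nominal milling value will not capture local variation. Then I will graph the limit against that distance and see where the trend crosses 10 Å. At 2 e⁻/Å², I should expect plenty of scatter.

That crossing is the heart of the protocol. The spare grids get milled to it, and we favour thin areas when placing targets. If the graph is ambiguous, I will start at no more than about 180 nm, which is only a working figure for averaging.

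Afterwards I need to see both smaller measured thicknesses and fits that go further. Should anyone change the exposure too, I will judge its effect only among equally thick regions, and I will not count an improved score as improved resolution.

The angular step is a separate decision. Using 3° gives 120/3 + 1 = 41 views at about 3 e⁻/Å², a good default for ribosome averaging, although smaller complexes might prefer the present 2°.

This guidance rests on a correlation in a single cell type, and chloroplasts may behave differently. I will quote the group only the gain our own graph supports, and only for untilted views.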